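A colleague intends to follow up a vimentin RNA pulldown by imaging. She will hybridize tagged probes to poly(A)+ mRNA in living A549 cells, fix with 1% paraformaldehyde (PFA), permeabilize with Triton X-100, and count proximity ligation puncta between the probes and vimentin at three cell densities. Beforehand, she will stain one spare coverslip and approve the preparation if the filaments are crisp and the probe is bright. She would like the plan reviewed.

Approving PFA by its staining is customary, but it misses a loss of ligation signal. In this system, methanol and acetone give more puncta than 1% PFA and Triton, even with PFA in microtubule-stabilizing buffer, while vimentin staining and probe volume remain similar. The extra puncta may reflect better reagent access or RNA precipitated onto filaments. She should judge preparations by puncta per probe volume and treat the values as relative. At all three densities, she should fix in cold methanol for 10 minutes and follow with cold acetone for 2 minutes.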